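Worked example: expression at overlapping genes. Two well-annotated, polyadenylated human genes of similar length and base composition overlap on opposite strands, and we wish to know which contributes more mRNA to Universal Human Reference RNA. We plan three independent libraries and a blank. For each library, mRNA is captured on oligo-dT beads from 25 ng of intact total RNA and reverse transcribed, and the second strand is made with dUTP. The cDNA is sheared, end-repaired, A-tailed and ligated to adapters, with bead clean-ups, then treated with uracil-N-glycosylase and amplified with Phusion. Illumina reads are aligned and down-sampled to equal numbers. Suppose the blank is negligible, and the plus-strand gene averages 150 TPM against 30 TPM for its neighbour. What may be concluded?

The plus-strand gene contributes about five times as much polyadenylated mRNA to this reference sample as its neighbour does.

The overlap does not confuse the assignment, because the libraries retain strand information. Uracil-N-glycosylase destroys the dUTP-marked second strand as a template, so only the first strand is amplified, and read orientation identifies the source gene.

Could an input of only 25 ng distort the ratio through losses or uneven amplification? As a rough estimate, it contains 0.5 ng of mRNA, or 500 million transcripts. That means about 75,000 copies from one gene and 15,000 from the other. Even if only 1% were recovered, the rarer transcript would have about 150 copies per library, giving sampling noise near 8%, which averaging three libraries reduces further. Their similar length and base composition also mean that capture and PCR should treat them much alike. These effects are far too small to create a fivefold difference, and the negligible blank argues against reagent contamination. The ratio of roughly 5:1 stands.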